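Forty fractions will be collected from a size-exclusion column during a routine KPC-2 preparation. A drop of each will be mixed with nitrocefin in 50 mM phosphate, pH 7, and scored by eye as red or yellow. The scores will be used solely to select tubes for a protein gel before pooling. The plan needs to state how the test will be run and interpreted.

The spot test will be run as proposed. Phosphate competes with substrate for KPC-2, which matters when estimating Km or inhibitor IC50, because concentrated buffer raises them severalfold. This step only locates the enzyme, and KPC-2 remains clearly active in phosphate. No buffer change or concentration series is needed.

Equal volumes of all fractions will be read after the same interval, beside a buffer blank and a known active sample. Tubes that turn red while the blank stays yellow will be scored positive and taken forward to the gel.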